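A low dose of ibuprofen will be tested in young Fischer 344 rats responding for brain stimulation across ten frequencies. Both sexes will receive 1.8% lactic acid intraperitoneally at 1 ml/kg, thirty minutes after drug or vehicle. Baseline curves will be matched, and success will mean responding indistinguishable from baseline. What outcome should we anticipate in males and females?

Review: Success is defined as erasing a deficit, yet only the stimulus has been equalised. A modest treatment erases a small deficit more easily than a large one, so the less sensitive group can seem uniquely responsive.

Ibuprofen may therefore look male-specific without being so. At 1.8%, males may show just a slight rightward shift, while females lose about as much maximal rate as males do at 5.4%. The cause is unknown, and results differ among laboratories, so check this first.

Do not move everyone to 5.4%. Although evidence is sparse, one such injection can nearly abolish female responding, with no return to baseline in two weeks. Pilot ascending concentrations within each sex, aiming for similar partial losses of maximal rate, probably near 1.8% in females and 5.4% in males. Confirm each rat's original baseline before retesting.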